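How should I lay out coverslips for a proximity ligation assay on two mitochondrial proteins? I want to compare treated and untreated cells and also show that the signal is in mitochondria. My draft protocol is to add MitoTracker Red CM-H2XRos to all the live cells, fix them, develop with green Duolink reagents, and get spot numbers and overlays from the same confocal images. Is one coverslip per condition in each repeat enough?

Use two per condition, plus controls, and keep MitoTracker off the one you count. Loading this dye at 500 nM for 30 minutes before fixation can reduce the spots detected. Staining everything alike may not cancel the loss, since treatment can alter membrane potential and therefore uptake.

Seed the pairs together, load only the localization coverslips, and then fix and process everything side by side. On the dye-free coverslips, take whole-cell z-stacks, make maximum projections, set one threshold from dye-free negative controls, and divide spots by nuclei.

On the stained coverslips, show overlap in single optical planes and measure mitochondrial volume per cell. If potential differs, measure content by immunofluorescence on extra coverslips instead. When content changes, also report mean dye-free spots per cell divided by mean content per cell.

The evidence is limited and does not establish a loss at lower doses or with other dyes or detection reagents. You can check your setup by comparing identically imaged stained and unstained coverslips in every condition.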